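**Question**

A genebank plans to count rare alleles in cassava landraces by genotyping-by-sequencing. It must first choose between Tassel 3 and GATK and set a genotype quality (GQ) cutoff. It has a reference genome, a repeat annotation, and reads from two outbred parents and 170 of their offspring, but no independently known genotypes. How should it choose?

**Model answer**

The aim is to count uncommon exceptions among very many ordinary observations. In such searches, a low error rate can supply more exceptions than nature does. Wildlife surveys overestimate occupancy this way, as occasional misjudged droppings accumulate over visits to empty plots.

The empty plots here are invariant sites, where a false heterozygote creates a rare allele. An overcalling program would make the landraces seem more distinctive than they are.

The benchmark must therefore include the family's monomorphic sites. Tassel 3 at GQ ≥99 can give roughly thirty times more spurious SNPs than GATK at ≥20 while looking equally good at shared segregating markers, although the gap needs measuring locally.

Classify every site by heterozygosity. Below 0.2, count minor-allele calls as errors. Above 0.8, count homozygous progeny and heterozygous parents. In between, count minor-allele homozygotes and inconsistent parents if minor allele frequency is at most 0.37, and homozygous parents otherwise. Repeat across cutoffs and compare each class at matched yield, giving most weight to monomorphic-site errors.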